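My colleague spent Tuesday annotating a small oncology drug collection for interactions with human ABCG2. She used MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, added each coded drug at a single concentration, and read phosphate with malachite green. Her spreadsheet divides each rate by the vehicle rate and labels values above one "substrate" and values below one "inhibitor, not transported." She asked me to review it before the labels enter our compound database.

Sorting drugs by whether they raise or lower hydrolysis is customary, but it assumes that cargo always speeds the pump up. Topotecan breaks that rule. It is transported and stimulates ABCG2 in liposomes, yet it slows the protein in these nanodiscs, so her spreadsheet would mislabel it.

The measured rate is roughly (1 − f) × v_empty + f × v_loaded, where f is the proportion cycling with drug. Discs raise v_empty, and any substrate whose cycle fails to keep up pulls the average down. Hydrolysis requires the nucleotide-binding domains to close, which squeezes the drug cavity, so bulky cargo probably delays that step.

I recommend the following revision.

1. Replace "inhibitor, not transported" with "lowers ATPase in nanodiscs, transport untested." This is the most important correction. Treat the substrate labels as provisional too.
2. Rerun the drugs on one preparation beside vehicle, estrone-3-sulfate, topotecan and the inhibitor Ko143. Start at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate. Expect estrone-3-sulfate to exceed vehicle, showing that the fast basal rate is not the protein's maximum.
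3. Collect a concentration series to size each effect, then verify its direction in freshly reconstituted discs.
4. Repeat in proteoliposomes, where slower basal turnover may turn a decrease into an increase.
5. Keep absolute rates next to the ratios. A value below one in discs can represent faster hydrolysis than a value above one in liposomes.
6. Measure ATP-dependent vesicle uptake of each drug before finalizing its label. Competition does not prove transport, and ABCG2 can spend roughly twenty ATP per molecule moved.

The database should also state the membrane composition. Support for the reversal is limited, and sterol differences could matter as well as the scaffold. She should not substitute a size cutoff for the uptake assay, because size has not been validated as a predictor.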